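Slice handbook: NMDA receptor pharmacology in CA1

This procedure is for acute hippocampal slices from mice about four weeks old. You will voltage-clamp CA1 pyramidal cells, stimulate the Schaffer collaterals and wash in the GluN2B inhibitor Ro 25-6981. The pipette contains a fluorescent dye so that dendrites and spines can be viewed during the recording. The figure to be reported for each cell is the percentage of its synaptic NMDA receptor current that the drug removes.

The quantity being reported is current, which is exactly what Ro 25-6981 reduces. The drug misleads when a fall in current is taken to mean that all GluN2B signaling has stopped. In these slices, NMDA-induced spine shrinkage needs GluN2B but no ion flow, and it survives Ro 25-6981, so that question calls for conantokin-G. Your measurement involves no such inference, and the ordinary wash-in applies.

1. Isolate the NMDA receptor current with the usual AMPA and GABA-A receptor blockers, so that other currents do not contaminate it.
2. Record a stable baseline, because rundown would look like inhibition.
3. Wash in Ro 25-6981 and wait for a plateau, since an early reading underestimates the block.
4. Monitor series resistance throughout, because drift changes the apparent amplitude.
5. Calculate 100 × (1 − amplitude in drug ÷ baseline amplitude), which makes each cell its own control.
6. Call this the drug-sensitive share, because mixed GluN2A/GluN2B receptors are largely spared.

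Go ahead with Ro 25-6981 and report the fall in current as your answer.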